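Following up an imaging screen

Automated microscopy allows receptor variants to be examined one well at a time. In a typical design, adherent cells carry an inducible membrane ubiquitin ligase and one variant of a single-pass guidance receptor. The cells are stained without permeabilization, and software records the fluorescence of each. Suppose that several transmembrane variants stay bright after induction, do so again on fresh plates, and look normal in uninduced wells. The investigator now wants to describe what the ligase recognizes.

A bright well has two possible explanations. The mutation may have removed something the ligase needs, or it may have put an obstacle into a helix that only has to be permissive. Both effects are reproducible, so more plates will not separate them. The most informative next step is to remove the native side chains all at once.

1. Build a receptor whose entire hydrophobic segment is an equally long run of valines. Preserve the boundary anchors, both juxtamembrane regions and the cytoplasmic lysines. Check that uninduced surface staining resembles wild type, since a construct that cannot assemble or reach the surface answers nothing.

2. Image it alongside wild type and a resistant tail truncation. From positive, unsaturated cell intensities, obtain geometric means with ligase (P), without ligase (M) and for receptor-negative cells (B). Susceptibility is 1 − (log P − log B)/(log M − log B).

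3. If the valine construct dims like wild type, the replaced side chains are dispensable and the original hits probably interfere. If it stays bright, a sequence requirement is supported, particularly when another ligase can still remove it. Use polyleucine to examine positions that were already valine.

4. Add wells that scan several residues outside each membrane boundary, where a determinant may also lie.

5. Assess helix positions with nonpolar and weakly polar substitutions. Nearly all should impair removal at a recognition site, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue suggest interference.

6. If the uniform helix resists, restore candidate residues to it, allowing for weak rescue.

Until the replacement has been imaged, report only that certain substitutions are incompatible with downregulation. Evidence for interference is narrow and its frequency is unknown, so each receptor and ligase pair needs its own test. Surface images also cannot demonstrate contact or distinguish failed binding from a failure of the proteins to meet.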